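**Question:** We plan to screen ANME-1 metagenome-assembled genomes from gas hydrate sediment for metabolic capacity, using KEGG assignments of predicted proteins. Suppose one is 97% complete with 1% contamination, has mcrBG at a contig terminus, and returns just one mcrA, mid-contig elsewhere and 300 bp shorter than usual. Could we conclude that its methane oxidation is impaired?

**Best answer:** You would be arguing from absence, using a screen that needs its targets in a particular form. Such screens return the same blank for "different" as for "missing". Think of declaring a worm culture free of bacteria after an endotoxin test, when mycoplasmas have no endotoxin to detect.

KEGG assignment sees only called genes, and a gene cut off by the contig terminus may never be called. You could attribute a defect to an organism with a whole operon, however good its completeness score.

Your 1.4 kb gene may be the truncated second mcrA that some ANME-1 carry. Its function is unknown, and its presence doesn't demonstrate impairment. Look for its signature, XerC/XerD-type integrases on both flanks. Then run the unannotated DNA following mcrG through a six-frame search against full-length McrA. If you find the integrases and a fragment, report a separate truncated copy alongside a probable mcrBGA operon that the assembly cut short.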